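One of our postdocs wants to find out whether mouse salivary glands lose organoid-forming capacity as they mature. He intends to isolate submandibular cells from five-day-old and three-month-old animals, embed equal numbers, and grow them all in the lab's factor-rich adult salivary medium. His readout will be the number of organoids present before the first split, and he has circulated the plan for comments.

I would test the medium before interpreting the age ratio. In C57BL/6 mouse pituitary, complete adult medium holds back primary formation from day-seven cells without detectably shifting adult yield, which obscures a large neonatal advantage. That is not established for salivary gland or five-day-old donors, but it justifies a pilot.

He should split at least three independent isolates per age between his usual medium and a pared-down version. The pituitary recipe is only a starting candidate here: supplemented serum-free base containing 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. With seeding and counting day matched, he should report both media per cell seeded, and per stem cell if he has a validated marker.

Variation among isolates is the yardstick. A loss at either age calls for removing factors one by one from the full medium and retesting. No clear change means presenting both results, with inhibition still possible. Given a gain at either age and no loss, he should build the comparison on the pared-down medium.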